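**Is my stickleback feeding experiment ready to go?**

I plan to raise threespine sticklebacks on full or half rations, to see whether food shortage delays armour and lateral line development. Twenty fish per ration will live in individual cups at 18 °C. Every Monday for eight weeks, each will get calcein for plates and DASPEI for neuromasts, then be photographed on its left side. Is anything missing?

**Best answer**

Your last measurement comes from animals that have been through the measuring procedure seven times already. If a procedure changes how well it works next time, its effects accumulate with age and can be read as development. A good first session won't reveal that.

Here the concern is DASPEI. Repeating it on one stickleback is reported to make neuromast labelling unreliable, for unknown reasons. Missed neuromasts would make both groups look delayed, and could blur a real effect of ration. Other labs' results are mixed, so it may not happen in your hands.

Calcein can be repeated weekly for about two months, so split each ration group. Follow some fish with calcein alone, using 0.2% for 10 minutes and two washes. From the remainder, take new fish each week, give calcein, and one or two days later give 0.025% DASPEI for 15 minutes. Rinse, image and retire them. To check whether weekly DASPEI would work for you, restain a few extras for all eight weeks and compare them with stage-matched siblings seeing it for the first time.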